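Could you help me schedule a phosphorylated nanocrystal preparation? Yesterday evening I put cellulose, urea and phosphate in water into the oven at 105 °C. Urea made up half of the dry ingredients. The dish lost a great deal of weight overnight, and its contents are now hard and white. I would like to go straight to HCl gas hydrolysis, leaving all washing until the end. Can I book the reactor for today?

That overnight drop comes largely from evaporation, while urea and its labile products take two to three days to decompose. Gassing now risks immediate, irreversible blackening at room temperature, however white the solid is.

Book for about 72 hours after heating began. Keep the dish ventilated at 105 °C, weigh it several times daily, and stop when its contents level off near half the original dry ingredient mass. Blend, allow about 6% moisture uptake, and try a pinch in HCl. If it turns black, heat the remainder longer.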